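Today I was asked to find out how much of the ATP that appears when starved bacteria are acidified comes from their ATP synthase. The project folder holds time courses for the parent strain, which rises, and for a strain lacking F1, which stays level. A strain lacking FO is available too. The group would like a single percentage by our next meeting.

What does that level line tell me? It only works as a blank if those cells could still make ATP some other way. Starved F1 mutants can lose substrate-level production too, whereas a metabolically sound FO mutant may still respond to acid. Subtracting now could give the synthase too much credit.

So I need both deletions beside the parent, grown and starved alike. Each batch gets divided among acid, mock and 5 mM glucose. I will express ATP per biomass, take the change from time zero, and remove the change in the mock.

Glucose gets read first, since it yields ATP without the synthase. Any mutant lagging far behind the parent is disqualified as background. For one that keeps up, parent minus mutant after acid provisionally estimates the ATP requiring intact synthase, and its own rise goes down as unexplained. If both fail, there is no percentage.

These behaviors are poorly understood and may vary by species. For now I can only say "consistent with synthase activity, general metabolic impairment not excluded."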